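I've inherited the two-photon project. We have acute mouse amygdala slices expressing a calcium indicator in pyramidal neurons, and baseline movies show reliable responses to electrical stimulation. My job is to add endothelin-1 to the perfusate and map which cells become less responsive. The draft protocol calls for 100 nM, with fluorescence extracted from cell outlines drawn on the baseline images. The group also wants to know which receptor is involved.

What else in this field responds to endothelin-1? The vessels do, even without circulation. Concentrations of 1 nM and up constrict them, and patched cells become unstable and lose their spikes. Switching to optics doesn't remove the vessels. If a soma slides out of its outline or the focal plane, I could score it as inhibited. So the vessels must set my dose, and 100 nM is probably about 500 times too much.

First, I'll make a 100 nM working solution by serial dilution. Putting 25, 50 or 100 µL into 50 mL of perfusate gives pilots of 50, 100 and 200 pM.

Second, I'll frame a large vessel alongside the neurons and film before and during delivery, changing slices for every dose. If it narrows or landmarks move, I go down.

Third, I'll patch some cells in those fields. I want the highest concentration with unaltered vessels and no more than 15% change in series resistance over 30 minutes. I expect around 200 pM, but the supporting evidence is slim, and the gap up to 1 nM is unmapped. A faint response won't tempt me higher.

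Fourth, I'll collect the movies with time-matched vehicle runs. Since calcium is an indirect readout, the patched cells will get 500 ms steps from 0 to 500 pA to measure firing rate and threshold current. I expect weaker firing that stronger current can still elicit.

Fifth, I'll test ETB with 2 nM BQ-788 and ETA with 1 nM BQ-123 at my chosen peptide dose. Each also needs a run without peptide, since ETB blockade alone can increase firing.

If anyone shows me a field that went quiet at nanomolar levels, I'll repeat it at 200 pM or less. A clean vehicle movie involves no constriction, and antagonists shield vessels along with neurons, so neither would validate that silence.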